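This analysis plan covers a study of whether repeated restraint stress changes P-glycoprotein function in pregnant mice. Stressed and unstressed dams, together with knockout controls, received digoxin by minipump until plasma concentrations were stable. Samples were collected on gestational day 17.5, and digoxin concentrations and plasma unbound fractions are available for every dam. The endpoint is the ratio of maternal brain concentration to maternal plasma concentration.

A hasty verdict that digoxin is unsuitable in pregnant mice would discard sound data. Digoxin understates P-glycoprotein function across the mouse placenta, where it appears to slip past the pump through gap junctions connecting two syncytial layers. Our endpoint is maternal brain, whose barrier is a single endothelial layer without that shortcut, and digoxin is a sensitive probe there.

We will therefore proceed normally. We will divide each brain concentration by the unbound plasma concentration, compare log ratios between groups, and report the fold change with its confidence interval. Knockouts will indicate complete loss of function.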